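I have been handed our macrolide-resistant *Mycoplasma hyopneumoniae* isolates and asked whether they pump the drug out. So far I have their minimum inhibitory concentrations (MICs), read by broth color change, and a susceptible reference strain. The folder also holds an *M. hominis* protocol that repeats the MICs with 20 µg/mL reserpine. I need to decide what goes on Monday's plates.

I can't borrow that dose. At 20 µg/mL, reserpine itself inhibits *M. hyopneumoniae*, so delayed acid production could pass for blocked efflux. I'll use 5 µg/mL, which can spare growth yet cut some macrolide MICs several hundredfold. Support for that dose comes only from related laboratory strains, so I'll also grow mine without antibiotic at 0, 5, 10 and 20 µg/mL, with solvent matched. I'll keep the highest dose that turns color with the control, going lower if 5 lags, and confirm it with daily colony counts through 96 hours.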